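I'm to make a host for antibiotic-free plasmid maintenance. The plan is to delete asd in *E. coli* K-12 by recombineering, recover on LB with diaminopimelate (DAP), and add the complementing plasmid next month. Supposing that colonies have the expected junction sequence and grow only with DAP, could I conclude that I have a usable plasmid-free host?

For a while, these cells will depend entirely on a molecule crossing their envelope. Wherever such a crossing fails, a well-stocked medium is as good as empty. That may be why DAP doesn't seem to rescue *Vibrio natriegens*, where I'd complement before removing the last asd gene and would expect no mutants otherwise.

But that explanation requires poor uptake, and my host is K-12. Its asd mutants are routinely grown on DAP, so delivery is established. The junction would show the intended edit, and DAP dependence would show that the activity is gone. I could accept the result as it stands, freeze a purified clone, and revive it on DAP when the plasmid is ready.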